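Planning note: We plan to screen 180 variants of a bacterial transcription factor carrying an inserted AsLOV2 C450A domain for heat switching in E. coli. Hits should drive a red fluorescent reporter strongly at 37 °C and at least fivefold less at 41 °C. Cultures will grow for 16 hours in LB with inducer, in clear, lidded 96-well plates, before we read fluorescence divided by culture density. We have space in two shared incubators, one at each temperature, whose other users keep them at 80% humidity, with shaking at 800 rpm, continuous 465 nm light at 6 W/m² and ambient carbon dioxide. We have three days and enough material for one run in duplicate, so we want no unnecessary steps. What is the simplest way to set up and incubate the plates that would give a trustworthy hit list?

The simplest setup would be to put matching clear plates straight into the two incubators, so let's check what could make that list misleading.

Evaporation will be greater at 41 °C, but lids and 80% humidity should keep it modest over 16 hours. Shaking and carbon dioxide are matched, and dividing by density handles moderate growth differences. Heat could dim the reporter or weaken the transcription factor itself, but that would show up as a shared drop across the active variants, against which a real switch should stand out.

That leaves the light. We would normally call C450A blind, because it lacks the cysteine that forms the flavin adduct. But it still binds flavin, which absorbs strongly at 465 nm. Without that cysteine, LOV domains can be photoreduced to a semiquinone that can trigger signaling, and they can also generate reactive oxygen. Our exposure would be 6 W/m² × 57,600 seconds, or about 350 kJ/m², inside reducing cells, and we have no measurement showing that these fusions ignore it.

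Would equal lighting in both incubators cancel the effect? Not if light and heat act together. Light might loosen the domain enough for 41 °C to switch it off, giving a convincing hit that fails in the dark. It might also suppress a good variant at 37 °C. Duplicates would agree in either case, and neither a clear lid nor a shallow layer of LB offers much shielding. Testing light against dark would double the run, while blocking it takes minutes and leaves the other users' settings alone.

So we should inoculate duplicate plates for each temperature from the same starters, cover their tops, sides and bases with foil, leaving the lid gap unsealed for air, and incubate for the planned 16 hours. We cannot say that the light would have distorted these particular variants, but we can be fairly confident that strong, reproducible switching in covered plates reflects temperature.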